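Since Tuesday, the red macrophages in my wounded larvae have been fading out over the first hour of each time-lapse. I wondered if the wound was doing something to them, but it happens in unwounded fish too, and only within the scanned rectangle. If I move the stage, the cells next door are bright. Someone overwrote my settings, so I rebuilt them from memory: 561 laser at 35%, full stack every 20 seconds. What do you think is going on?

This is almost certainly photobleaching from the rebuilt settings. Fading confined to the scanned rectangle, with or without a wound, points to the light, and a stack every 20 seconds means 180 stacks an hour. For a decent red reporter, 35% is also high on most confocals.

I'd fix it in this order:

1. Recover the old settings. Open a raw file from before Tuesday and use the software's reuse or apply settings function, or read the metadata in Fiji with Bio-Formats. Compare zoom, dwell time, averaging, pinhole and z-step as well as power.
2. Check the detection. A narrow emission window, wrong dichroic or low gain could be making you compensate with the laser.
3. If you have no old file, start at 1 to 5% power, raise the gain, and open the pinhole to 1.5 to 2 Airy units. Use 512 by 512 pixels, fast scanning and little or no averaging. Slightly grainy images track perfectly well.
4. Take fewer images. A stack every 60 to 90 seconds with 2 to 3 µm steps is usually enough for macrophage tracking. If you need 20 seconds for fine protrusions, use a thinner stack and a shorter movie.

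To confirm, image one unwounded larva for an hour with the gentler settings and plot background-subtracted cell intensity. Losing no more than about 10% is a reasonable target. If it still fades badly at the original settings, ask the facility to measure the 561 output, since percentages can change meaning after servicing. A spinning disc or light sheet is the fallback if you need both speed and duration.

I wouldn't use the movies since Tuesday for quantification, because fading loses tracks and that much light can alter migration. Check that cells keep moving normally under the new settings, then save a copy of the configuration in your own folder.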